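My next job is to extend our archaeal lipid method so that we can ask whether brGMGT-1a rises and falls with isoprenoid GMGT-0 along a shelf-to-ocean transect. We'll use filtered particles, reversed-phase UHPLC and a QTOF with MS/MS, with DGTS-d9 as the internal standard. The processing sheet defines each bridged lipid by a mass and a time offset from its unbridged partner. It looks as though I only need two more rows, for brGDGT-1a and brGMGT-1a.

The offset is the cell that matters most, and I mustn't fill it down from the archaeal rows. Their offsets are negative by a few minutes. For brGMGT-1a, the offsets known from one reversed-phase method are positive, about 0.4 and 0.7 minutes, for the two tops of a double peak. With the wrong sign, I could end up plotting noise or another lipid against GMGT-0.

I'll enter brGDGT-1a at m/z 1022.010 and brGMGT-1a at m/z 1019.994, both at about 3 ppm. My first search will cover the minute following brGDGT-1a. Our gradient needn't give the same positions, so I'll also go through that trace from end to end.

A mass match could equally be brGDGT-1b, which shares the formula. Each candidate therefore needs its MS/MS compared with published spectra, and the peaks that pass will set the offset in my sheet.

Then I'll integrate both tops if both pass, normalise to DGTS-d9, and plot each lipid's own trend along the transect to see whether they move together.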